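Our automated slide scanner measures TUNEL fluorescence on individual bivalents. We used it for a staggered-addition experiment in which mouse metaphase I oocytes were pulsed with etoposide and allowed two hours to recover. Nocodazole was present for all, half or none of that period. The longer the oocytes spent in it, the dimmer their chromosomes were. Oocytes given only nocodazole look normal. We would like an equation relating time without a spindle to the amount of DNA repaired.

The telling detail is that the dimmest chromosomes spent longest both damaged and without microtubules. That combination disorganises bivalents, so your experimental variable may change how well breaks are labelled.

Write the scanner reading as I = B + eN, where B is baseline, N is the number of induced breaks and e is labelling efficiency. Subtracting the undamaged reading removes B, which gives:

F = (recovered − undamaged)/(freshly damaged − undamaged) = (e after/e before) × (N after/N before).

F measures remaining damage only if e holds steady. In disorganised bivalents e probably drops, so F can fall below that of repairing controls while damage persists. Restricted enzyme access is the inferred reason and has not been measured directly. No scanner can count ends that were never labelled.

Your drug-only oocytes cannot test this because they lack damage. Freshly damaged oocytes still label in nocodazole, but they have not yet gone through recovery. Separate the two factors as follows.

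1. Collect undamaged and freshly damaged oocytes with and without nocodazole, plus recovered oocytes from every schedule. Reserve some of each for comets.
2. Before viewing intensities, score the fractions of cruciform bivalents and normal SMC3 and SMC4 axes. Distrust TUNEL comparisons between schedules that differ structurally.
3. Run alkaline comets, in which lysis removes the dependence on enzyme access. Add neutral comets for claims about double-strand breaks, since alkaline tails also reflect single-strand lesions.
4. Calculate F for each assay, schedule and replicate. Plot the comet values against time in nocodazole, and accept improved repair only where they agree with TUNEL.
5. Measure the chromosome-to-pole ratio of phosphorylated MDC1, whose rise after damage is impaired by nocodazole. Include taxol as a contrast that better preserves structure.

No established correction converts your present curve into repair. Report it as declining TUNEL signal that probably reflects under-detection.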